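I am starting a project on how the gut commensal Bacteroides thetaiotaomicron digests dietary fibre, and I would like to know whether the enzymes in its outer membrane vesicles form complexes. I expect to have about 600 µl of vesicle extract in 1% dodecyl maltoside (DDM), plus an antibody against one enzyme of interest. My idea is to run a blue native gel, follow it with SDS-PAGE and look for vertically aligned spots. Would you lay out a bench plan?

The main thing to settle is how the extract is treated before loading. In Porphyromonas gingivalis, DDM extracts of vesicles smear when loaded directly, which can conceal even abundant complexes. One ultrafilter wash improves resolution considerably there. Your species is different, so build a check into the first gel.

1. Keep everything cold, and reserve some extract untreated.
2. Mix another portion with an equal volume of detergent-free native sample buffer, giving 0.5% DDM. This shows whether dilution alone is enough.
3. For the washed sample, add 1.8 ml of native sample buffer containing 0.5% DDM to 200 µl of extract. Spin it in a 100 kDa ultrafilter at roughly 3,000 × g until 200 µl remains. The dilution and speed are starting values.
4. Measure protein in all three samples, and probe the filtrate with your antibody to detect loss of the enzyme.
5. Immediately before loading, add 5% Coomassie G-250, beginning with 0.5 µl per 20 µl.
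6. Run equal protein from the three samples on one native gel, then take the lanes through SDS-PAGE. Look for compact spots in columns. Horizontal streaks cannot tell you whether an enzyme has partners. Smaller assemblies that appear after washing could reflect dissociation.

A sharp result from either unfiltered sample means you can omit the filter. Should all three smear, it is worth trying a larger preparation on a detergent-containing glycerol gradient, pelleting the fractions by ultracentrifugation and loading the resuspended pellets, although rescue after a failed wash is uncertain.

Run the three-lane comparison before committing the remaining extract, and make the wash routine if it alone gives sharp bands while retaining your enzyme.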